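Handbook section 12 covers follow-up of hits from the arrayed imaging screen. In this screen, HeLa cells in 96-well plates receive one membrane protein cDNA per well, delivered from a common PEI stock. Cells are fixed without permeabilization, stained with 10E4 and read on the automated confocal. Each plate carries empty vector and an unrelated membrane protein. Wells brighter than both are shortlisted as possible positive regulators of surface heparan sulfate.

1. Replate each hit and both controls with Lipofectamine and, in parallel, PEI. Treat Lipofectamine as primary. PEI promotes proteoglycan internalization, so a protein that opposes this can outshine equally dosed controls without changing resting levels.
2. Leave wells untreated on every plate, and fix all wells together. Normalizing to empty vector alone hides depletion.
3. Compare empty vector with untreated wells first. Lipids can also affect proteoglycans, so if yours shifts staining, try electroporation or inducible lines.
4. Confirm comparable surface expression using a probe that does not bind heparan sulfate. Poor expression could otherwise explain a vanishing hit.
5. Calculate R = hit / empty vector from background-subtracted median cell intensities. Report log(R with PEI) − log(R with lipid), with a confidence interval over independent transfections, to quantify reagent dependence.
6. Accept hits that rise with both reagents and surpass untreated wells. Label those that only restore PEI wells toward baseline as PEI-dependent, because they suggest protection. How often this occurs is unknown, so check every hit.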